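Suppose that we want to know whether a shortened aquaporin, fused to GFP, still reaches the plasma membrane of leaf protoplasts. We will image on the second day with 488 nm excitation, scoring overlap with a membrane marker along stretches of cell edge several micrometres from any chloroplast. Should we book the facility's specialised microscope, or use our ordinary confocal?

A fluorescent label is being sought in cells with a glow of their own, which invites mistaken identity. For that mistake to happen, however, the native light must come from the place being scored.

Chloroplasts can show green outlines at standard GFP settings, despite chlorophyll's red emission peak. A claim of envelope localization would therefore need lifetime or spectral evidence that the outline is GFP.

Such rings may well appear here, but they hug the chloroplasts and cannot draw a line along a cell edge several micrometres away. The answer is the same whatever emits them. Use the ordinary confocal, score the chosen stretches against the marker, and report whether the shortened protein reaches the plasma membrane.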